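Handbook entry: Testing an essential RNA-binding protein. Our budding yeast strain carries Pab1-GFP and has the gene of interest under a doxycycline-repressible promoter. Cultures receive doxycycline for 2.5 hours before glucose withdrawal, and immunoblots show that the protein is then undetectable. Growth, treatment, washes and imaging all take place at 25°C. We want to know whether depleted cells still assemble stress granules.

Long pretreatments are a concern when they involve heat, because an hour at 37°C can suppress granules even in wild type. These cultures stay at 25°C, and this doxycycline treatment is compatible with assembly. Keep the full incubation and make the ordinary comparison.

1. Prepare mid-log cultures of the repressible strain and its parent, with and without doxycycline, to separate depletion from any drug effect.
2. Wash each into medium with or without glucose. The fed sample measures foci caused by handling.
3. Image after 10 minutes, because granules may be resolving by 30.
4. Score at least 100 cells per sample in three biological replicates, using coded files to prevent bias.
5. Subtract the fed percentage of cells with foci from the starved percentage to isolate the starvation response.
6. Compare the effect of doxycycline between strains. A substantially larger drop in the repressible strain indicates that the protein contributes to assembly, directly or indirectly.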